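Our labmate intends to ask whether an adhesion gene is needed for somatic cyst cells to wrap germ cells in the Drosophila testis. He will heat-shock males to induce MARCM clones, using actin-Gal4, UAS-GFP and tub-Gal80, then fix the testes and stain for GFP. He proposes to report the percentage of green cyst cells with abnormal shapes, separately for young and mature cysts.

The plan needs a control showing that these cells turn green only when clones are induced. In fixed ovaries from one set of actin-Gal4/tub-Gal80 stocks, antibody staining reveals apparently leaky GFP in some follicle cells from stage 6 onward. Gal4 might overwhelm Gal80, or Gal80 expression might falter, but neither explanation is established. Nor is it established that testes behave this way. If they do, normal cells would enter his mutant count and lower the apparent frequency of defects.

I recommend the following changes.

1. Raise control males lacking only FLP. Keep the same Gal4, UAS-GFP and Gal80 copies. This deserves particular care, because a parental stock with two Gal80 copies could stay dark while the experimental genotype leaks.

2. Give both groups the same heat shock, temperature, gentle dissection, antibody staining and imaging. A more weakly stained control could miss the unwanted signal.

3. Count green cyst cells in both groups at each stage of cyst development. The ovarian cutoff gives him no safe window in the testis.

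4. Accept GFP at stages where controls stay dark and experimental males show clones. Green cells in controls make GFP alone unreliable at that stage, without revealing why.

5. Omit any such stage, or mark its clones by loss of ubiquitin-driven nuclear RFP, after checking that this marker is readable in cyst cells. This removes the dependence on Gal80, though it has not been shown to be more accurate overall.

6. If he switches, he should guard against damage, which in ovaries removes both the marker and some other proteins. He should dissect gently, pipette only fixed tissue with 1000 µl tips, and reject patches with condensed DNA and diffuse nuclear signals. Identically handled testes that cannot form clones will help him recognize artifacts.

He should add the FLP-free cross now and report GFP-based percentages only for stages that pass.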